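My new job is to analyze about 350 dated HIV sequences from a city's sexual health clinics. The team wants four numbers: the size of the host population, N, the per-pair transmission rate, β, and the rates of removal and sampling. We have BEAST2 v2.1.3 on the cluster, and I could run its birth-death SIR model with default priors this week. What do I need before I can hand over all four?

Agreement between chains won't be enough. On idealized simulated epidemics, that setup converges while putting N about five times too high and β typically about ten times too low. Removal and sampling come out comparatively well, so the run would look reassuring.

For N and β I need approximate Bayesian computation with a tree-shape kernel, which recovers them much better in simulations. I'll build a rooted, time-scaled maximum-likelihood tree. At each chain step, I'll simulate ten trees and randomly prune them to my tip count. After ladderizing every tree and dividing its branch lengths by their mean, I'll average the normalized subset-tree kernel scores against mine, with decay 0.35 and branch-length tolerance 2. I'll allow about 10,000 slow steps under bounded uniform priors, easing the acceptance tolerance from 0.02 to 0.01.

Labs get differing results, and accuracy on real sequences isn't established, so I'll also simulate several alignments like ours and see whether our installation returns the N and β I put in.

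The team will get kernel estimates of N and β with intervals, plus BEAST2's removal and sampling rates.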